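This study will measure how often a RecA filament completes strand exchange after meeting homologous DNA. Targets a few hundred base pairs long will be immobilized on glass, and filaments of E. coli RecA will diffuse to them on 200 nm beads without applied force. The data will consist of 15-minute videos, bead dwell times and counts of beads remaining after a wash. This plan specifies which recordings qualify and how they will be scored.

The primary analysis will use only targets whose anchored strand has 35–40 unpaired nucleotides at both ends, complementary to the invading strand. We will make them by annealing a shorter outgoing strand to the anchored strand's center and gel-purifying the hybrid. These targets should retain beads in roughly 10–20% of encounters at pH 7.5. Ordinary blunt duplexes would leave almost nothing to analyze, and reach only about 5% at pH 6.5.

Efficiency will equal wash-resistant tethers divided by encounters exceeding 200 ms. It will not be interpreted as the fraction of targets converted. A tether will qualify as a product only if its motion matches a full-duplex standard.

The number of fields will equal desired products / (encounters per field × 0.15 × 0.65). Both the assumed efficiency and the assumed product fraction have narrow support, so pilot estimates will replace them.

Protein-free, heterologous and ADP controls should stay within a few percent. Release of beads attached to the outgoing strand will verify displacement. We will draw no conclusions about initiation inside intact duplex, since exchange may begin by annealing at a tail.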